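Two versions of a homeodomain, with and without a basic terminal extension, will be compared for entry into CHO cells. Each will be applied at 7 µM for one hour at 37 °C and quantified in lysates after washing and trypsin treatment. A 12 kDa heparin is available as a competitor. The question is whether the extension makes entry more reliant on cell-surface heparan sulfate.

The primary comparison will remove heparan sulfate from the cells, with no soluble heparin present. Each construct will be applied to untreated cells and to cells given heparinases I–III at 0.1 U/mL for 1 h at 37 °C. After background subtraction, the fraction of uptake lost is 1 − (treated signal ÷ untreated signal).

Ranking the constructs at one heparin dose would be unsafe. Under these conditions, a cationic protein that depends on heparan sulfate shows up to fivefold more signal with low doses and almost none at 100 µg/mL. Another cationic peptide is inhibited even when it greatly outnumbers the chains, so matching ratios does not ensure that our constructs respond alike.

Each will therefore receive 0, 3, 10, 30 and 100 µg/mL, and more if uptake has not fallen. Its competition control will use an inhibitory dose. Increases will count as entry only after confocal imaging of labelled protein with external fluorescence quenched.

We will conclude that the extension increases dependence if heparinases consistently remove a larger fraction of the extended construct's uptake across independent cultures.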